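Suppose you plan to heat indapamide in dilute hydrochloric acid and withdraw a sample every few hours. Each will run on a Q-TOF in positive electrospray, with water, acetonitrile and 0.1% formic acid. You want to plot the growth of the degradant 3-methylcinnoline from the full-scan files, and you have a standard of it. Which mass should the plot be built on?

An extracted chromatogram shows only the ions inside a narrow mass window, so the calculation has to start from the ion that the compound really gives. In positive electrospray, that is usually the molecule plus a proton.

One indapamide degradant can break this rule. Impurity C, a free N-aminoindoline, may appear mostly at m/z 147.0917, two hydrogen atoms below its [M+H]⁺ of 149.1073, and a search for it needs both traces. Your target, however, is 3-methylcinnoline, for which ordinary [M+H]⁺ extraction is right.

Its formula is C9H8N2. Nine carbons contribute 108.00000, eight hydrogens contribute 8.06260, and two nitrogens contribute 28.00615, giving a neutral monoisotopic mass of 144.06875. Adding a proton, 1.00728, gives m/z 145.0760 for the singly charged ion.

Extract 145.0760 from every file, starting with a window of ±0.003 Da. Integrate the peak at the retention time of your standard, convert the areas to concentrations with a calibration curve, and plot them against heating time.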